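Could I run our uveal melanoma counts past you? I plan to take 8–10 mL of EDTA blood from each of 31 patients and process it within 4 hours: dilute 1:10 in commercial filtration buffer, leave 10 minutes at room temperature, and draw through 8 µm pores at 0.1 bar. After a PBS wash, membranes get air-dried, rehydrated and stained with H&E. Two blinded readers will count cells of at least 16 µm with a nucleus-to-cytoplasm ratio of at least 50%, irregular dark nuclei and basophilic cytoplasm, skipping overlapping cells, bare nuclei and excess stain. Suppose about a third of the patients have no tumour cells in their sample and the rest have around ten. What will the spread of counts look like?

If these counts turned out wrong despite two blinded readers agreeing, I would look first for something both readers misidentify, since agreement cannot establish what a cell is. Could normal blood cells fill in the zeros? Some leukocytes will remain on the membrane, but lymphocytes are too small, and neutrophils and most monocytes fail the combination of size, large dark nucleus and basophilic cytoplasm. Circulating megakaryocytes are large but mostly appear as bare nuclei, which you exclude, and endothelial cells usually have ample cytoplasm and bland nuclei. Debris lacks an intact nucleus and cytoplasm. To erase the separation, impostors would need to contribute several cells per sample. With all these criteria applied together, I would expect none in most samples and an occasional single cell.

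The other thing neither reader can see is a tumour cell that was lost. Cells of at least 16 µm should be retained well by 8 µm pores with prompt processing and gentle suction, although smaller tumour cells and overlapping ones will go uncounted. As a rough calculation, if 70% of ten cells are scored, a positive sample averages seven and almost never reads zero. Even at 50%, the chance of zero is under 1%. The yield would have to fall to around 20% before the groups merged badly, and I see nothing here that makes that likely.

I therefore expect two groups: about ten patients at zero, perhaps with a stray count of one, and about twenty-one forming a broad hump at or somewhat below ten, mostly around 4–13 cells per sample. The overall median should be roughly five to eight, with variance well above the mean. I would report the proportion positive and the counts among positives separately, scaled to blood volume and described as morphologically identified tumour cells.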